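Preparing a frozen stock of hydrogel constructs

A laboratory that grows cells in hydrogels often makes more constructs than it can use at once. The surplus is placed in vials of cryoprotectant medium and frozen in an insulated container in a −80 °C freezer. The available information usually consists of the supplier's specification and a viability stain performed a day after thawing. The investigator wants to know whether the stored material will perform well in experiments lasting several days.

Begin by measuring how the samples actually cool. A passive container has no temperature control, and its rate depends on insulation, thermal mass and starting temperature. Products sharing a nominal 1 °C/min may vary by a factor of about three in cooling time. Early staining can hide the consequences, because damaged cells may remain intact for a day, yet secrete poorly, fail to multiply and die later.

1. Set a logging probe rated for −80 °C in a dummy vial containing the working volume of freezing medium. Add the intended load and close the lid tightly around the lead.
2. Follow the entire protocol, including any refrigeration, and record at intervals of one to five minutes until the temperature is steady. Collect about four runs.
3. Plot each run and divide temperature drop by elapsed time. Use a defined interval, because the curve flattens near freezer temperature. On target, −10 to −40 °C takes about 30 minutes.
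4. Require a gradual, repeatable descent, and distrust one that reaches −80 °C inside an hour. Correct rapid cooling with insulation, thermal mass or another container, and measure again.
5. Standardize the load, initial temperature and freezer position. Let the slowest run determine the minimum wait before transfer to liquid nitrogen.
6. Freeze pilot constructs, thaw them and return them to culture. At 24 and 96 hours, compare dead fraction, cell number, spreading and a secreted factor such as IL-8 with unfrozen constructs of the same batch.
7. Measure the gels and calculate total cells as density times volume. Shrinkage alone can raise density by about one to two thirds.

Good recovery means steady viability, resumed growth and accumulating secretion, even if secretion remains below that of controls. The supporting evidence is narrow and establishes no optimal cooling time, so each construct type needs its own pilot. Repeat the logging whenever the container, load or freezer changes. These targets do not cover vitrification.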